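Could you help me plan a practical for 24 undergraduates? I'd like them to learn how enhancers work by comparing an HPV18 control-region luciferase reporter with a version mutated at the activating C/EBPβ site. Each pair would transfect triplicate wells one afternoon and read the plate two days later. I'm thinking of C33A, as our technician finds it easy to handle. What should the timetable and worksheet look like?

This mutation cuts reporter activity about fourfold in HeLa, yet does little or nothing in C33A, conceivably because C33A has so little of the remodelling enzymes BRM and BRG1. Your class could do everything correctly and conclude that a working site is useless, and extra wells would hardly help.

Settle the cells before writing the worksheet. Experience differs between labs, so have your technician test both plasmids in your stocks of HeLa and C33A, side by side, on three separate occasions. Use the class protocol, and compare mutant with wild type within each line. Don't substitute a test with overexpressed C/EBPβ LAP, which stimulates the related HPV33 promoter even in C33A.

In the first session, students transfect each reporter with a Renilla control. In the second, they read both signals, calculate firefly/Renilla, divide mutant by wild type, and pool their ratios. Take the worksheet's expected result and the number of wells from your rehearsal.

If your C33A cells show a clear drop, keep them. If only HeLa does, give every pair HeLa, with C33A beside it, and make the final question why an enhancer site's contribution depends on the cell.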